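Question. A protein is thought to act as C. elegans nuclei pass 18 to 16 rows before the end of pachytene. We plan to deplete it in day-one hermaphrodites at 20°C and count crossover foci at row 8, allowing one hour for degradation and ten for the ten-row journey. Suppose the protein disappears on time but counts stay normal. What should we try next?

Model answer. The timing extends an overall rate to a special class, and such extensions err toward the cases behind the rule. Similarly, polymer doses scaled from long chains can leave coated beads unclumped by short ones, although more would work.

Here an average taken from meiotic entry exaggerates later movement. The scored nuclei would lose the protein near row 14, after its proposed action, so dismissing it would be premature.

Try a longer exposure. Nuclei decelerate from about 1.2 rows per hour early to 0.79 in mid-pachytene and 0.57 in the final 12 rows. The journey takes 6/0.79 + 4/0.57, nearly 15 hours, or about 16 with degradation. Confirm the rates by local photoconversion, or compare exposures of 13, 16 and 19 hours.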